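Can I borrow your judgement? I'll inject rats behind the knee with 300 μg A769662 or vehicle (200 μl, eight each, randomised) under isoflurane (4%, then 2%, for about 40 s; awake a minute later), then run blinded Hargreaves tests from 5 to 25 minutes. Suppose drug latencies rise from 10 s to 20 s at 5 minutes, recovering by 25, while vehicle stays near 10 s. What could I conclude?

The Hargreaves test was developed for awake animals with working limbs, so I would check that yours meet both conditions.

Lingering isoflurane could slow withdrawal, but it would have to double latency in the drug group alone. A 40-second exposure clears quickly, both groups receive it, and your vehicle rats sit near 10 s at five minutes. That dismisses it, along with pressure from the injected volume.

Limb function matters more, because the sciatic branches behind the knee carry motor as well as sensory fibres. Weakness could contribute to the delay, although hip and knee flexion should largely survive an injection this distal and still let the rat lift its paw. Scoring toe spread and gait would show whether the effect is selective for sensation.

You could conclude that A769662 causes a rapid, reversible suppression of heat-evoked withdrawal, most plausibly through a short local nerve block. Normal latencies in the opposite paw would confirm that it is local, and if 20 s is your cut-off, the peak is a lower bound. The result would not establish AMPK as the mechanism, since you are injecting roughly 4 mM drug and the time course fits direct, local-anaesthetic-like channel block.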